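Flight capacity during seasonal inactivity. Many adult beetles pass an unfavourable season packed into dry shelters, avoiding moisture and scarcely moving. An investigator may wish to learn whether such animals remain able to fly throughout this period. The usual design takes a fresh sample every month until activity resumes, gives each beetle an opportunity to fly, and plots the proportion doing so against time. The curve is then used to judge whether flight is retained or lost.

Most investigators begin by tossing the beetles into the air. Flight after a toss demonstrates ability, but a fall leaves the question open. Fully dormant *Luprops tristis* do not fly when tossed and ignore light and food, yet they fly en masse from a wet tile. The finding comes from one species at one site, so in other beetles it is a possibility to check.

Position an earthen tile in a plastic tray without touching the walls. Pour in water until half the tile is covered, and place 20 randomly collected adults on the resulting island. As no waiting period is established, time pilot takeoffs and choose a cutoff well beyond the last. Give the numbers flying and tested, and record the rest as showing no flight.

With a new species, also run tossed and dry-tile groups under matched conditions, using identical slippery barriers on both tiles. Retain tossing if it performs as well. When dormant beetles ignore the toss, use the wet tile. If that too fails, test the setup with active adults and dissect the dormant ones before concluding that their muscles have degenerated.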